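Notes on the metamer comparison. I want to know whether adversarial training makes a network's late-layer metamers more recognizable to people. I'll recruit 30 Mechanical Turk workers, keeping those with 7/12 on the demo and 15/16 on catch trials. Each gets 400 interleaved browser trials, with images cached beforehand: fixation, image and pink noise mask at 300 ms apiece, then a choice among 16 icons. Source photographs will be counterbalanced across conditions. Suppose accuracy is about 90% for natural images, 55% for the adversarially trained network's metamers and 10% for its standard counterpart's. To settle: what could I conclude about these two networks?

Let's start with what a click measures: whether a person can extract the source category from a brief, masked image. With 16 choices, guessing gives 6.25%. If adversarial training did nothing for recognizability, we would expect the two sets of metamers to score alike, and we have 55% against 10%.

What else could open that gap? We might suspect display timing, since these are people's own computers. But caching takes the connection out of the presentation, and a dropped frame costs roughly 17 ms out of 300. Interleaving also spreads such errors across conditions. To create a 45-point difference, the glitches would have to be severe and seek out one network's images. The 90% on natural images shows that the displays and the screened workers are doing their job. Timing might shift absolute accuracy a little relative to a laboratory, but it won't explain the contrast. Counterbalancing likewise prevents one network from getting the easier photographs.

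Next we can ask whether the images themselves could mislead. If synthesis failed for the standard network, its images could be unrecognizable without being metamers at all. That would take a substantial failure to match activations, which the synthesis errors and the network's own labels would expose. Nothing here suggests one, and with properly matched metamers from corresponding layers, unrecognizability is the very thing we are measuring.

So we can conclude that the adversarially trained network's late-layer metamers are much more recognizable to people than its standard counterpart's. After correcting for chance, they retain about 58% of natural-image performance, against about 4%. For this pair of networks and this synthesis method, adversarial training brings the late-layer invariances closer to human ones, although the remaining gap between 55% and 90% shows that the alignment is only partial.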